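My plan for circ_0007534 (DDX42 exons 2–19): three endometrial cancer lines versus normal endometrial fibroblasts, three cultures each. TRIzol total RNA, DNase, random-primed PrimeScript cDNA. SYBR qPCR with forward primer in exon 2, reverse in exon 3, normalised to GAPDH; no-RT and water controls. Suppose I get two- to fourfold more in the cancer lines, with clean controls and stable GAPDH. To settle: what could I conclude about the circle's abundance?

I first need to work out which molecules these primers can copy. A forward primer in exon 2 and a reverse primer in exon 3 face each other across an ordinary splice junction. That junction is present in both the circle and linear DDX42 mRNA, and random priming turns both into cDNA. The products would have the same sequence, length and melting curve. DNase and clean controls deal with genomic DNA and contamination, but the linear mRNA is a legitimate template.

Could the circle dominate anyway? Most circles amount to a few percent or less of their host transcript, although there are exceptions, and DDX42 is a broadly expressed gene. As a rough illustration, I'll take 100 linear molecules and two circles. Tripling the linear RNA takes the total from 102 to 302, nearly threefold, with no change in the circle. Tripling the circle takes it to 106, a shift of about 0.06 cycles that I couldn't detect. To triple the total by itself, the circle would have to rise about a hundredfold. Its greater stability helps it accumulate, but nothing here suggests it outnumbers the mRNA, and no step removes linear RNA.

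I also notice that the comparison sets epithelial cancer cells against fibroblasts. Cell lineage alone could readily produce a two- to fourfold difference, even with stable GAPDH.

I could therefore conclude only that RNA containing DDX42 exons 2 and 3 is two- to fourfold higher in these lines, most likely because of linear mRNA. The circle could be higher, unchanged, lower or absent. I would switch to divergent primers, forward in exon 19 and reverse in exon 2, and sequence the product to confirm the back-splice junction. I would then check RNase R resistance against a mock digest, measure linear DDX42 separately using sequence outside the circle, and add normal endometrial epithelial cells as the comparator.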